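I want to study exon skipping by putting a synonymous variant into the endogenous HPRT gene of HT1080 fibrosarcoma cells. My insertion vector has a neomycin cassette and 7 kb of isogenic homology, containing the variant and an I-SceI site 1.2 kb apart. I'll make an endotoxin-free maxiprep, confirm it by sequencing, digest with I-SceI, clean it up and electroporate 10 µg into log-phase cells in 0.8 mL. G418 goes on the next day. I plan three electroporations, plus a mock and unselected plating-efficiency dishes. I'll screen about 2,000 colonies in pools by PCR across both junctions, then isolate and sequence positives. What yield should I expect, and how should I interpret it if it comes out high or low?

Yield depends on the donor surviving delivery and then recombining, so ask whether a step chosen to help one could hurt the other. Digestion supplies ends for recombination, but also exposes them throughout delivery.

Linearising helps in many systems, and its drawback here could not be predicted without trying it. In these fibrosarcoma cells, cutting beforehand tends to give roughly threefold fewer G418-resistant colonies than cutting inside the cell, and targeted clones can be absent altogether. Degradation may explain this, though that is unproven and the evidence is thin. Finding none among 2,000 would thus say little about your variant or the locus, while many positive pools would make me suspect PCR artefacts.

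I would leave the 10 µg of donor circular and add about 13 µg of nuclear I-SceI expression plasmid, expecting a few targeted clones at best. First compare both forms in a small pilot with equal total DNA, counting colonies per viable cell. Resolve the duplication in confirmed clones and resequence before studying skipping.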